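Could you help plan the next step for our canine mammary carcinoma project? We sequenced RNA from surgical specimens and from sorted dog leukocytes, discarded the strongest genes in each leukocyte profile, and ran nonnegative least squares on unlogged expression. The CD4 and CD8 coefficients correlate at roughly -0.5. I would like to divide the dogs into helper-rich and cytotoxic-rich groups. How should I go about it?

Hold off on grouping. A few transcripts that are moderate in leukocytes but enormous in tumors can control squared error, raising one T cell estimate while lowering its lookalike.

1. List the highest remaining signature gene in each dog's tumor.
2. Drop that entire list from all tumors and references.
3. Refit, repeating while r ≤ -0.3.

Group using the new coefficients, provided distinguishing markers survive. If they do not, or the anticorrelation persists, report combined T cells. The cutoff is a rule of thumb, and crossing it proves nothing, so stain some sections for both subsets.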